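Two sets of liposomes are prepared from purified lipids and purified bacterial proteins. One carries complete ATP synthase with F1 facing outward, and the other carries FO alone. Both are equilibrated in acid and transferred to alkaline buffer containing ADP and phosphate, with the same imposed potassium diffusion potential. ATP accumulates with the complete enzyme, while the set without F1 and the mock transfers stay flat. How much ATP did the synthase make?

Subtract the trace without F1 from the complete-enzyme trace, after correcting each for its mock. Write the first as B′ and the second as S + B, where S is synthase output and B and B′ are backgrounds. Their difference equals S whenever B = B′.

In starved cells that equality can fail, because deleting F1 may also impair substrate-level ATP production, so one needs both F1 and FO deletions and glucose controls. These liposomes consist of purified components and have no metabolism to impair. Their backgrounds come from shared reagents and cancel, leaving S.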